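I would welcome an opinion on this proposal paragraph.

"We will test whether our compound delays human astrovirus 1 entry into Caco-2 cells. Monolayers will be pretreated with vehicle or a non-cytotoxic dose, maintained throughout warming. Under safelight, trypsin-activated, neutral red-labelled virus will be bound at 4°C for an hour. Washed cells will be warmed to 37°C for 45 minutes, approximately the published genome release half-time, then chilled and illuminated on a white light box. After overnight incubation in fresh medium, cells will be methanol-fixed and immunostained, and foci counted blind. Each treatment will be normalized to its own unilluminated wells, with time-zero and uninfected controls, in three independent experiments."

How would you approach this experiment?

This assay times the point at which the genome separates from neutral red and stops being sensitive to light, so the main question is whether 45 minutes leaves room to see a delay. With roughly first-order release, about 50% of vehicle-treated virus would be resistant by then, compared with about 30% if the compound halved the rate. Even if the true half-time in your cells were 25 minutes, the figures would be about 70% and 45%. The comparison therefore tolerates a fair mismatch with the published value, and a few minutes of warming lag should matter little.

Release could continue during illumination, but chilling slows endocytosis and uncoating sharply. Incomplete labelling or insufficient light would leave a resistant background, which the time-zero controls measure. Those controls, run for each treatment, would also reveal substantial shielding of the virus by the compound.

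Removing the compound for the overnight incubation might seem to let delayed virus catch up. In illuminated wells, however, that virus has already been inactivated. In unilluminated wells, catching up is useful because it supplies the total against which early release is measured. Normalizing each treatment to its own dark wells also largely cancels effects on attachment or later replication. An irreversible block could lower both counts and leave a misleading ratio, but that would be apparent in the dark-well counts.

Finally, overnight incubation is long enough for capsid antigen to accumulate and possibly for some progeny to appear. Human astrovirus 1 progeny need trypsin activation to spread efficiently, though, and you specify only fresh medium. The foci should therefore mostly represent first-round infections, often as single stained cells.

I would go ahead as written. I am fairly confident that it would detect a substantial delay at or before genome release, and the main risks are already covered by your controls.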